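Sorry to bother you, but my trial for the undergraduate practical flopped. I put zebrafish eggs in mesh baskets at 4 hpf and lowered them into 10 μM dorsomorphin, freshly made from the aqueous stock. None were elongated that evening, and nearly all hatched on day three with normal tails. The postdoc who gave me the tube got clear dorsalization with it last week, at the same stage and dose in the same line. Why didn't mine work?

My best bet is the chorions, and the first thing I'd ask is whether the postdoc removed them. Yours hatched, so they were treated inside theirs. Your aqueous stock is presumably the dihydrochloride, which at this dose and stage can dorsalize much more weakly with chorions on, probably because less drug gets in. How much this matters in your setup needs checking.

These are the causes I'd consider, in order:

- The chorions limited exposure. Remove them before dosing with fine forceps, or with 0.5 mg/mL pronase at about 3 hpf until the first ones split, followed by several gentle washes. Keep the bare embryos submerged in thinly agarose-coated dishes and move them with a fire-polished glass pipette, as mesh and air will tear them.
- The baskets lowered the dose. Wet mesh carries medium over, restricts mixing and may bind drug. Pipette the eggs directly into premixed solution with minimal liquid.
- Your medium differed. Dorsomorphin is a weak base, so acidic water can reduce uptake. Use the postdoc's medium at the same pH.
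- The stock had precipitated. Warm it, vortex it and check for crystals. Degradation within a week is unlikely.

You can separate these with one clutch. At 4 hpf, put about 20 embryos each into the same batch of 10 μM solution as intact eggs in a basket, loose intact eggs and dechorionated embryos, with untreated intact and dechorionated controls. If only the dechorionated group responds, it's the chorion. If both loose groups respond, it's the basket. If none does, compare medium and a fresh stock alongside the postdoc.

Look for elongated embryos at 11 to 12 hpf, then check the next day for shortened or twisted tails and missing ventral tail fin, which is the mildest sign.

If it is the chorion, dechorionate and dose the class's embryos yourself. Intact eggs are much easier for students to handle, so you could also try 20 and 40 μM starting at 1 to 2 hpf, though off-target effects become likelier. Fix some good examples from the trial as a backup for the day.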